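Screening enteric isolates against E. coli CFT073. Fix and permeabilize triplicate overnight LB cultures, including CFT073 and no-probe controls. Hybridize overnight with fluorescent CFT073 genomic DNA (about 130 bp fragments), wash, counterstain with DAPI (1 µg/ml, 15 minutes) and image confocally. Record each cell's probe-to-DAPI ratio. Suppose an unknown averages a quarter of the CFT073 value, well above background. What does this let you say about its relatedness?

Let's suppose we call this isolate a distant relative, and sequencing later shows that it is E. coli. Where could we have gone wrong? CFT073 shows that hybridization works in CFT073, and the no-probe control measures autofluorescence. Neither tells us whether the probe got into the unknown. DAPI is small and enters easily, whereas a 130 bp fragment needs a well-opened envelope, so poor permeabilization could look like divergence.

How poor would it have to be? Another E. coli should share very roughly 70% or more of the CFT073 genome, so we would need about a threefold loss of access. That is possible for an unusually resistant isolate, but these are similar Gram-negative envelopes, treated identically and hybridized overnight. We would also expect patchy entry to leave a mixture of bright and dark cells, which we can look for in the per-cell data. Uniformly dim cells would make this explanation less likely.

Could DNA content fool us instead? Extra chromosome copies raise both probe binding and DAPI staining, so they largely cancel in the ratio. All our cultures are also overnight cultures, with little ongoing replication. Remaining differences in genome size or staining might shift the ratio by tens of percent, but hardly fourfold.

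So we can reasonably say that the unknown has substantially less CFT073-like sequence, and is more likely a different enteric species than another E. coli or Shigella. We cannot say that it has 25% sequence identity or shares 25% of its genes, because missing genes and mismatches in shared genes both lower the signal, with the mismatch penalty depending on wash stringency. To place it more closely, we would run known strains such as K-12, Salmonella and Klebsiella on the same scale, or sequence it.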